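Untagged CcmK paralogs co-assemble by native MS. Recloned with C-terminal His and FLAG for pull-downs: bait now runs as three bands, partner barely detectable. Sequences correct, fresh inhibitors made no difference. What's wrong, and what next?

My best bet is tag position. The bait's tagged C-terminus is probably clipped inside cells, where lysis inhibitors can't help, and co-purifies within hexamers as extra bands. Same-end tagging can also weaken the partner signal, for unclear reasons.

For Synechocystis CcmK3 and CcmK4, use N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. Other pairs differ, so co-express all four tag-position combinations, with His-tagged plus FLAG-tagged bait as a positive control. Choose the one giving intact, abundant bait and the strongest partner band.

Meanwhile, boil fresh cells directly in SDS buffer, blot for both tags alongside the eluate, and get denaturing intact masses on the eluate. Truncated masses locate the cuts and reveal partner that has lost its tag. Only full-length bait, with bands at multiples of its size, suggests SDS-resistant oligomers, so denature harder. No partner by either method suggests poor expression, so check its ribosome-binding site and spacing.

If clipping persists, try a shorter, cooler induction. If every arrangement fails, tag only the bait and detect untagged partner by MS.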